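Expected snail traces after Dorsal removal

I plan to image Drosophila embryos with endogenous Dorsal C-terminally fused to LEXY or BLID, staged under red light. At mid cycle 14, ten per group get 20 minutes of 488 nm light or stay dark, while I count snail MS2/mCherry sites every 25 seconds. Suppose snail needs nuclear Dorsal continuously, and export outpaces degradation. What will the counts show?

LEXY and BLID both use a LOV domain that changes shape in blue light. In LEXY, this exposes a nuclear export signal, moving Dorsal into the cytoplasm within minutes. In BLID, it exposes a degron, so nuclear Dorsal falls only as the protein is destroyed. MS2 spots mark nascent transcripts, and they fade once initiation stops and the polymerases already on the gene finish, which takes roughly a few minutes.

One might wonder whether imaging the dark controls would itself trigger the switches. However, mCherry is excited at around 560–590 nm, where LOV domains absorb essentially nothing, so the readout and red-light staging leave both switches in their dark state.

Since snail needs nuclear Dorsal continuously, counts will fall in both illuminated groups, with LEXY falling first. LEXY embryos should show a short lag followed by a steep drop to few or no sites, roughly within 5–10 minutes, and stay low while the light is on. BLID embryos will hold their counts longer and decline later and more gradually, as degradation takes Dorsal below the level snail needs. Whether they reach zero within 20 minutes depends on the degradation rate. Dark embryos of both lines will keep many active ventral sites, apart from any normal decline late in cycle 14.

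Sampling every 25 seconds should resolve this ordering well. Plotted as a fraction of each embryo's starting count, the traces will reach half their initial value sooner with LEXY than with BLID.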